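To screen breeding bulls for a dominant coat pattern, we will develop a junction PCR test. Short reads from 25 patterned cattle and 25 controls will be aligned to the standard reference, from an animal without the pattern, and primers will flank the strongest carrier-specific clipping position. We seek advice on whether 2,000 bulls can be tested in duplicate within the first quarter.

The timetable assumes that reads originate where they align. Yet sequence missing from a reference can be parked on a short matching repeat, producing a crisp, carrier-only edge where the match runs out. If your strongest cluster is of this kind, the primers will surround normal DNA. Every bull would give the same band, duplicates would agree, and carriers would be cleared.

Even the strongest cluster need not be a breakpoint, so please schedule a locating stage before the screen. Sequence long-range PCR products across every candidate site in animals of contrasting genotype, preferably homozygotes. Add the recovered allele to the reference and remap the 50 genomes. Design the assay on the verified junctions, and book the duplicate runs once all the original clusters have gone.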